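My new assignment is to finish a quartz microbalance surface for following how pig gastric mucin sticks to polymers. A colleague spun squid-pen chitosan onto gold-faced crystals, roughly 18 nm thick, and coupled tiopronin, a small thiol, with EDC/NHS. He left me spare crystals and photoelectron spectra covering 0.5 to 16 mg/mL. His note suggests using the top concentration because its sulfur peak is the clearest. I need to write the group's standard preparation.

Before ranking anything, I have to establish which crystals still have their chitosan. I will compare dry ellipsometric thickness with a buffer-treated crystal and put the gold percentage beside each value. Less thickness with more gold means detachment, and I will drop that concentration even if no gold thiolate is visible, since damage precedes that signal.

My worry is that concentrated tiopronin may push the adsorbed polymer off and occupy the gold itself. That would give a handsome sulfur peak, and we would end up measuring mucin on thiol-covered metal. The explanation is an inference, and I do not know the threshold for this reagent, so the spares must tell me.

I will run them at a final pH near 6.5, adding an EDC/NHS-only control for adduct thickness and a tiopronin-only control for adsorption. Any S 2p component at 162 eV is further grounds for rejection. Among sound films, I want the smallest dose where total sulfur times the 164 eV fraction stops growing. It enters the protocol once film and thiol survive soaking under our assay conditions.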